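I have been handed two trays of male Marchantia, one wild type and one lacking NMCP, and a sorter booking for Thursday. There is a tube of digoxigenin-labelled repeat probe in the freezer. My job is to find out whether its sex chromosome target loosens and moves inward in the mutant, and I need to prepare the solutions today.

Most people would fix hard to protect the mutant and trust the repeat to shine through. But fixation that works in wild type can blank this mutant entirely. I will start both at 0.1% formaldehyde, using 187.5 µL of 16% stock in 30 mL total. The evidence for that value is thin, so I will run 0.3% and 1% alongside in both genotypes, matching time and temperature. I will measure positions only at a shared concentration where both label well, nuclei stay intact and wild type keeps its usual pattern.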